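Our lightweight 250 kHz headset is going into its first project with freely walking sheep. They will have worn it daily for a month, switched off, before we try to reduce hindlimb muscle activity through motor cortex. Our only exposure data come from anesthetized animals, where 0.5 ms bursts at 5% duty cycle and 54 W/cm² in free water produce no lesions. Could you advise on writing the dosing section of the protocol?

Most colleagues would ask whether the sheep will accept the headset, and a month of wearing it should see to that. But nothing in your preparation combines a conscious subject with an active device. Tests under anesthesia can reveal harm, and rehearsals with the power off can reveal dislike of the hardware, yet neither reveals a response to the stimulus itself. Together they can make a dose look better tolerated than it is.

With skull transmission near 0.26, your output gives about 14 W/cm² in situ. At that level most awake sheep shake their heads or move without warning, even when well acclimated. We don't know the cause. The scalp gets the beam before the bone attenuates it, so skin sensation is one candidate. Copying your setting would unsettle the animals and cost you the steady walking that you need to see a small decrease.

Write the dose as a procedure to be completed for each sheep before data collection. Specify a test of about ten seconds, followed by a reduction and another test whenever the animal reacts, until it walks on undisturbed. Give roughly 5 W/cm² in situ, or 19 W/cm² in free water, as the expected outcome, and permit lower values. Starting low and working upward would be gentler, but is untested. Require the same final intensity in off-target sessions, and confirm efficacy by bilateral electromyography, where you can still expect a reversible contralateral drop of around 4–8%.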